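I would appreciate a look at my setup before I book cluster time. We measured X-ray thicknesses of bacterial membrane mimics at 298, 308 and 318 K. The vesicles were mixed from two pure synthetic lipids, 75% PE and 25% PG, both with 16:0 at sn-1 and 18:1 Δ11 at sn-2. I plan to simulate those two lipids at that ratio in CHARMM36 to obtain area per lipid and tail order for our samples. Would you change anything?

Your composition is right as it stands. Chain choice needs extra care when a few species represent a complex natural extract. Discarding minor chains and inflating saturation can then make the model too ordered, particularly on cooling. In that case, preserving the saturated fraction and substituting 18:1 Δ9 for Δ11 may help, although reports differ and it needs checking against the full mixture.

Your vesicles, however, contain just two synthetic lipids, and you are simulating both. No variety has been lost, and 50% saturation is the true value. Moving the double bond would simply model a different sample.

1. Build both leaflets at 75:25 with the actual chains, confirming that the topology places the double bond at Δ11.
2. Hydrate fully, neutralise the PG and match your buffer's salt concentration.
3. Run independent replicates at each measured temperature, discarding the period before the area settles.
4. Calculate area and tail order with uncertainties, and compare thickness with your X-ray values using the same definition.

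If the coolest run orders, check the vesicles by calorimetry, since the transition could be real.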